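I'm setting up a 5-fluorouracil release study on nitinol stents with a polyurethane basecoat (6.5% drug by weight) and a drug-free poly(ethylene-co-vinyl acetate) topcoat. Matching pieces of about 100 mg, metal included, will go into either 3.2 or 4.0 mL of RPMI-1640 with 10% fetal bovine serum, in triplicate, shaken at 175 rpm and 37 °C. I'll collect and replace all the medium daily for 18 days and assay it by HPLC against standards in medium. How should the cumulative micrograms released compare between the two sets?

The volume of medium would affect release if dissolved drug built up enough to weaken the concentration gradient out of the coating, so the thing to check is how close you could get to saturation. 5-Fluorouracil dissolves in water at roughly 12 mg/mL, and it should be at least comparably soluble in medium at 37 °C. Even if the entire 100 mg piece were basecoat, it would hold only 6.5 mg of drug. Releasing all of that in one day would give about 2.0 mg/mL in 3.2 mL or 1.6 mg/mL in 4.0 mL, around a sixth of saturation at worst.

Your actual concentrations will be far lower, because much of the mass is metal, the topcoat spreads release over time, and you replace all the medium daily. Both sets will therefore be under sink conditions. With shaking keeping the medium mixed, diffusion through the polymer layers controls the rate, and that is the same for matching pieces.

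The smaller volume will give HPLC concentrations about 25% higher, since the same mass is dissolved in 3.2 mL instead of 4.0 mL. That difference disappears when you multiply each day's concentration by its own volume and sum the results. The cumulative micrograms released should be essentially the same in the two sets throughout the 18 days, with the curves overlapping within piece-to-piece and assay variation.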